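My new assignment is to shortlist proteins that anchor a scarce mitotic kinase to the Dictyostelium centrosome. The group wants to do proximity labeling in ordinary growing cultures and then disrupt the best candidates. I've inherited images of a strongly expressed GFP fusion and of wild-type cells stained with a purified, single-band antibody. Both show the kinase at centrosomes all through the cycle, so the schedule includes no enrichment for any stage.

First I must film the kinase tagged at its own locus, because the anchor search depends on when it is really there. Growing cultures are overwhelmingly in interphase. If it docks for, say, five minutes of an eight-hour cycle, only about one cell in a hundred would contain the interaction I want.

The inherited images can't exclude that. Surplus kinase may linger at centrosomes, and the antibody may also see a permanent protein of the same size. Each could mimic permanence, so neither vouches for the other. Cross-reaction is only a guess until I stain depleted cells.

I'll insert mNeonGreen with no added promoter, moving to a tandem tag if I need more light. After checking the locus, growth, development and mitotic duration, I'll record arrival and departure alongside red tubulin.

If residence is brief, I'll enrich for that stage before looking for anchors, remembering that an undetectable interphase pool could still exist. If it is continuous, unsynchronized cultures are reasonable. The shortlist has to wait for those movies.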